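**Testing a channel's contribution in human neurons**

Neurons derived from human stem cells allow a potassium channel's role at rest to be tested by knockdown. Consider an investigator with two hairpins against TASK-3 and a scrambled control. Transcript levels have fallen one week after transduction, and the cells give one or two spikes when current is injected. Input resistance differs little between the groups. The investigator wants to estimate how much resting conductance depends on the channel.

The estimate should wait until the neurons are electrically stable. Sparse firing suggests that these cells may still be maturing, and knockdown cannot remove a current they have yet to acquire. Matching controls by age or dividing by capacitance will not supply the missing difference.

Mouse cerebellar granule cultures illustrate the problem. DPP6 knockdown changes their conductance much more after they settle, at about two weeks, than at days 8–10, so they are best recorded on days 14–18. That guidance is qualitative, and the dates do not transfer to human neurons, which often mature far more slowly.

Begin by sampling control and knockdown cells at several ages. Find the period in which controls fire repetitively without sodium channel blockers and show no further trend in resting potential or input resistance. Fix that window in advance, and prepare enough cultures to reach it in good health. Within it, interleave the groups and measure G = ΔI/ΔV with small steps near rest, along with capacitance and threshold current. Confirm any difference by rescue with a hairpin-resistant channel.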